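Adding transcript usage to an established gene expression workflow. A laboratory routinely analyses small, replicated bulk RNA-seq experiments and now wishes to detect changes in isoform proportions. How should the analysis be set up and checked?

I would quantify with Salmon, using a decoy-aware index, --gcBias and 30 bootstraps. Import with catchSalmon and divide each transcript's counts by its overdispersion to offset noise from ambiguous reads. Filter, normalise, and test with glmQLFit and diffSplice (edgeR 4.6 or later) using your existing covariates. DEXSeq also suits divided counts for gene-level tests, whereas satuRn needs raw counts and detects little in small experiments. Aim for four to six replicates and 40 to 60 million read pairs each.

Filter with filterByExpr, then drop genes left with one isoform. Use stageR for 5% overall FDR, and prioritise shifts above 10 percentage points. Swish suits ambiguous isoforms, while rMATS suits individual splicing events.

Division may not help every dataset, so confirm that it tightens the plotBCV trend. Check that transcript IDs match the annotation, 3' bias is similar between groups, and shuffled labels give few hits. Plot proportions per sample, inspect junction reads, and confirm several switches by RT-PCR.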